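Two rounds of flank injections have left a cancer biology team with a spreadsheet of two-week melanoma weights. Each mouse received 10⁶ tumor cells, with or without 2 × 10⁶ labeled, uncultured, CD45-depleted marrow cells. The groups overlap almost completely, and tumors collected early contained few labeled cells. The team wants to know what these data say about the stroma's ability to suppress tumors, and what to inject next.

Such weights arise from an early encounter among stroma, tumor and host cells, followed by many days of growth. In a simple model, final weight is W = A × G, where A is the tumor population that becomes established and G is its later gain in mass per cell. A brief action on A changes W even after the stroma disappears. Scarce labeled cells therefore do not imply underdosing.

Nor must A fall steadily with stromal dose. Suppression can be distinct at a stroma-to-tumor ratio of 0.1, marginal at 1 and undetectable at 2, possibly because subpopulations counteract one another. Thus W(2) ≈ W(0) leaves W(0.1) unknown, and escalating would leave it unknown still.

It follows that the next stromal dose should be 0.1 × 10⁶ = 10⁵ cells, twentyfold lower, with tumor cells unchanged. Because findings conflict across laboratories, the team should test the curve directly at 0, 0.1, 1 and 2, with about twelve mice each. They should compare two-week weights and replicate any reduction before trusting it.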